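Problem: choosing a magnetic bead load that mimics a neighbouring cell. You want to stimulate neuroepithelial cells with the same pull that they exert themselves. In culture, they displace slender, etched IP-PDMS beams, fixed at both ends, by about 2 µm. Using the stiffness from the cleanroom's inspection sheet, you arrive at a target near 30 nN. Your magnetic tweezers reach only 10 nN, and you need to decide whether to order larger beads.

Before ordering, find out whether the inspection was done in air. Liquid alone can make these beams roughly six times softer, which would put your target near 5 nN, within reach. Incubation at 37°C for two days adds little change. The factor depends on design and processing, so treat that target as provisional.

To settle it, stand a chip at 90° in liquid and press an edge beam across its width with a calibrated tipless AFM cantilever. Match its stiffness, k_c, to within threefold of the expected wet value. Divide the slow force-curve slope on rigid substrate by the midspan slope to get S, then calculate k = k_c/[(S − 1)cos²θ], where θ is cantilever tilt. Verify stability in warm medium and linearity out to 2 µm. Set the bead load to k times the live midspan deflection, using singly loaded beams that later recoil.

Do not substitute or rescale with a model lacking prestress. Submerged beams can be three to eight times stiffer than it predicts, so its stiffness would leave your cells understimulated.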